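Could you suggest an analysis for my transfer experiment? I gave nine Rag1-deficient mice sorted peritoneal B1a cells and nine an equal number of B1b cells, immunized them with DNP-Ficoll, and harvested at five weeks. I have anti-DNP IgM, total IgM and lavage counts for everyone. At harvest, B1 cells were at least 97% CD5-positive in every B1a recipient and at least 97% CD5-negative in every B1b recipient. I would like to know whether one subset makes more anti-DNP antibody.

You can compare the two groups directly. That comparison becomes misleading when B1a recipients accumulate CD5-negative cells, through CD5 loss or outgrowth of contaminants, so that their serum reflects two populations. The evidence for such drift is limited and differs between laboratories, which is why it should be checked in each cohort. Your harvest staining already answers the question, because every animal kept the phenotype it was given.

Plot log anti-DNP IgM by group, with one point per mouse. Run Welch's t-test on the log values, and back-transform the difference and its 95% confidence interval to get a ratio of geometric means. If several sera fall below detection, use a Mann-Whitney test instead.

Show total IgM alongside to confirm that the grafts were functional. If recovery differs between groups, also report anti-DNP IgM divided by recovered B cells. That denominator is reasonable here, since each mouse holds essentially one subset. You can then describe the result as a comparison of B1a and B1b grafts for this antigen.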